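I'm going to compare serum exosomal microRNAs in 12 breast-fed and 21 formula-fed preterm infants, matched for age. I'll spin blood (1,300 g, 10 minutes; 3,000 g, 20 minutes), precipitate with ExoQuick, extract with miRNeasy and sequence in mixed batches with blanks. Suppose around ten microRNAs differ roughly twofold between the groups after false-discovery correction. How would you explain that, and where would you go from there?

With mixed batches, blanks and false-discovery correction, about ten twofold differences are unlikely to be processing noise. The question is what material carries them.

Cell debris is one candidate, since polymer precipitation collects whatever remains in suspension. However, clotting and the two spins remove cells, most platelets and large fragments beforehand. Residual debris would have to supply much of a given microRNA and differ consistently by feeding group to produce a twofold change, which is unlikely with identical handling.

The method is mostly used on cleanly drawn adult serum, whereas preterm blood often comes from difficult, small draws and haemolyses readily. Even slight haemolysis can shift red-cell microRNAs twofold, but it would create a group difference only if collection or transfusion history differed between groups. This is easily checked from the records, the miR-451a to miR-23a ratio, and whether miR-451a, miR-486 and miR-16 dominate the hits.

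ExoQuick also brings down lipoproteins and protein-bound RNA, and these infants are never really fasting. Since milk type affects circulating lipids, those carriers could contribute appreciably. That would leave the feeding association intact, but it means the signal belongs to a vesicle-enriched serum fraction until its carrier is identified.

The likeliest explanation is a real, modest difference associated with feeding, mainly reflecting the infants' own gut, immune and metabolic responses. Uptake of milk microRNAs is possible but is not demonstrated, because maternal and infant sequences are essentially identical, and differences in illness or growth may contribute. The next step is to confirm the candidates by RT-qPCR or digital PCR in independent infants, accounting for gestation, nutrition, transfusion and time since feeding. Size-exclusion or density fractionation with vesicle and apolipoprotein markers, plus RNase protection, would establish the carrier. Paired milk, formula and serial serum samples would then test whether levels track intake, before any functional work on predicted targets.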